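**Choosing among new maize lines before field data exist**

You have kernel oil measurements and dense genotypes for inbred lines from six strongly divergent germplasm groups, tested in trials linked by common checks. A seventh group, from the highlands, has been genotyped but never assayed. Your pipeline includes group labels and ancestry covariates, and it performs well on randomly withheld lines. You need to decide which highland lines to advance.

Carrying structure corrections over from association mapping is customary, but it can damage rankings within a group absent from training. A fixed group factor usually lowers the predictive correlation by several hundredths, plausibly because it discards group differences that inform allele effects. Fixed principal components (PCs) often change little but occasionally cost several tenths, probably through extrapolation of unshrunk slopes. Random validation masks this by keeping every group in training.

**Remedy**

1. Adjust oil values for trial and block effects, preserving genetic differences among groups.
2. Compute the genomic relationship matrix G for all seven groups.
3. Fit genomic BLUP as y = μ + u + e, with Var(u) = Gσ². Make the intercept the only fixed effect, and rank highland lines on predicted u. This is the essential change.
4. Remove all phenotypes of one measured group, refit each competing specification, and correlate predictions with oil values inside that group. Repeat for every group. Review the worst loss alongside the mean, and leave the default only for consistent improvement.
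5. Subtract the leading PCs' contribution from G and inspect the remaining relationships. Place less trust in the ranking if highland lines have few links to training lines.
6. If marker effects may differ among groups, multiply the marker cross-product XX′ elementwise by a Matérn correlation of distances between lines' leading PC coordinates. Estimate scale and shape by restricted maximum likelihood from several starting points. Adopt this only if fit improves strongly, for example with a lower BIC, and step 4 agrees. Marginal improvements in fit can accompany large accuracy losses, and this selection rule was devised after the fact.

**Cautions**

Results from different labs conflict, so use step 4 to check your own material. Weaker structure may bring smaller penalties. This advice concerns PCs computed with the candidates included, and training-only PCs need their own test. Association tests still require structure correction.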